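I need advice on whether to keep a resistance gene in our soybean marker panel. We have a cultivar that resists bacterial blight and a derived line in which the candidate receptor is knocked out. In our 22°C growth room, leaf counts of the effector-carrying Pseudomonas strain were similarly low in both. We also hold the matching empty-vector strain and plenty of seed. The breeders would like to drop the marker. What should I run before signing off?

Matching counts arise either when a gene contributes little or when another defense covers for its loss, and that cover can depend sharply on temperature. Columbia Arabidopsis without RPS4, for example, can hold back DC3000(avrRps4) normally at 22°C yet lose all resistance at 24°C, partly because its accession-specific SNC1 gene helps only in the cooler conditions. Your room could likewise be hiding a gene that matters in a warmer field.

Here is my plan.

1. Above all, repeat the comparison across temperatures. Begin with plants raised and inoculated at 22°C and at 24°C, one batch after the other if space is short.
2. Record canopy temperature throughout. Fix light and humidity, which can also move the result, and use the same plant age and inoculum. Sample at inoculation and two and four days later.
3. Include both strains on each genotype. Subtract the mean log10 effector-strain count from the mean log10 empty-vector count to get protection. Then subtract knockout protection from cultivar protection to estimate what only this gene supplies.
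4. Move up another small step if the lines share substantial, equal protection. An unprotected cultivar points to excess heat or a faulty assay, so judge the gene only where the cultivar resists. Unusually low empty-vector counts in the knockout signal heightened basal defense.
5. Confirm any gap with fresh plantings. To identify the compensating gene, test the cultivar, each single mutant and the double mutant at the cool and warm settings, looking beyond close relatives for candidates.
6. Send the breeders each estimate labeled with its temperature and genetic background.

Treat 24°C as a starting guess. Even in Arabidopsis, it comes from one group's work on one receptor, other groups have had mixed outcomes, and warming does not remove every backup. Keep the marker until you have checked in soybean.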